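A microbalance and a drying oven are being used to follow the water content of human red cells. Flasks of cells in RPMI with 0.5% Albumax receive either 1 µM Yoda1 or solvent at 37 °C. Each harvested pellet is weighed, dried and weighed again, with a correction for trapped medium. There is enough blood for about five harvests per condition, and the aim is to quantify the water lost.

Pellet weights reflect fixed solids plus water that follows the cells' cations. Thus W = (wet − dry)/dry drops only once potassium efflux outstrips sodium entry. In RPMI/Albumax, that drop becomes measurable at around six hours, so harvests confined to the first three would suggest an inert drug.

Spend four harvests at 0.5, 3, 6 and 24 hours, subtracting the matching solvent W each time. Reserve the fifth portion for dosing in saline with 2 mM calcium, where working Yoda1 acts within 30 minutes. The onset is only loosely established, so let these harvests bracket it.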